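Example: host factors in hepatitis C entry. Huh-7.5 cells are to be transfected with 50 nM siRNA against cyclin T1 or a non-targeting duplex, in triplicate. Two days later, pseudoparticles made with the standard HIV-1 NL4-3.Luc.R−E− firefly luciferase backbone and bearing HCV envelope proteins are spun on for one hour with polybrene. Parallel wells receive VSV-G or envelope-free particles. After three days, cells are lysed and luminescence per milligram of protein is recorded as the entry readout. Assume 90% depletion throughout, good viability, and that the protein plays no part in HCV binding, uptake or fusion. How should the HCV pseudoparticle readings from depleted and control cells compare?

The envelope determines how a pseudoparticle enters, but light appears only after reverse transcription, integration and expression of its genome. In NL4-3.Luc.R−E−, luciferase sits in the nef position and is transcribed from the HIV-1 LTR. Efficient transcription requires Tat to recruit P-TEFb, which consists of CDK9 and cyclin T1.

Could the knockdown therefore change the reporter independently of entry? Here it should, because it removes Tat's direct partner, and 90% depletion persists throughout the expression period. Good viability and normalisation to protein do not correct for this.

The HCV pseudoparticle readings should be substantially lower in depleted cells even though entry is unchanged, with the exact drop depending on how well the remaining cyclin T1 supports Tat. VSV-G readings should fall by a similar factor, while envelope-free wells remain at background. The background-subtracted HCV-to-VSV-G ratio should thus stay about the same, identifying a shared effect after entry. To measure entry more directly, use a β-lactamase-Vpr fusion assay or a reporter driven by a Tat-independent internal promoter.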